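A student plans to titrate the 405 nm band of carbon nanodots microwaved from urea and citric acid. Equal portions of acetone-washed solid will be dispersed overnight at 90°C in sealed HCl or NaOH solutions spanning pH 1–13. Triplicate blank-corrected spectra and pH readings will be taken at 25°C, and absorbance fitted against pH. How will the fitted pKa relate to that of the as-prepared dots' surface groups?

Let's start with what a pKa fit assumes. We need the same chromophore, at the same total concentration, in every tube, differing only in a proton that comes on and off reversibly. Then we ask whether a night at 90°C leaves us with that.

What absorbs at 405 nm? In citric acid and urea products, much of this band comes from molecular fluorophores, notably the pyridone-fused imide HPPT, either free or associated with the dots. An acetone wash will not reliably remove these polar species. Imides open readily in hot alkali, and strong hot acid can hydrolyse them too, along with surface amides. So each tube undergoes its own reaction at a rate set by its pH. We would expect the alkaline samples especially to lose 405 nm absorbance, probably leaving citrazinic-acid-like products that absorb nearer 330–350 nm.

Could that be a small correction? Only if little of the chromophore reacted, and many hours at 90°C near pH 13 should convert much of it. Cooling to 25°C restores the measurement temperature but does not rebuild the ring. Reading the final pH accounts for drift, and blanks account for the solvent, but neither restores the starting material. We could still get a smooth, reproducible sigmoid, because the surviving fraction itself varies smoothly with pH.

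So the fitted value will be an apparent midpoint mixing irreversible hydrolysis with protonation, and we cannot take it as the pKa of the as-prepared surface groups. It should shift with heating time. Instead, we make one stock near neutral pH at room temperature, dilute it into buffers of matched ionic strength, and read full spectra promptly. We then return the extremes to the starting pH to check recovery, which the heated samples should fail. Even a reversible curve gives the chromophore's pKa, so for surface groups we would dialyse the dots and titrate potentiometrically.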